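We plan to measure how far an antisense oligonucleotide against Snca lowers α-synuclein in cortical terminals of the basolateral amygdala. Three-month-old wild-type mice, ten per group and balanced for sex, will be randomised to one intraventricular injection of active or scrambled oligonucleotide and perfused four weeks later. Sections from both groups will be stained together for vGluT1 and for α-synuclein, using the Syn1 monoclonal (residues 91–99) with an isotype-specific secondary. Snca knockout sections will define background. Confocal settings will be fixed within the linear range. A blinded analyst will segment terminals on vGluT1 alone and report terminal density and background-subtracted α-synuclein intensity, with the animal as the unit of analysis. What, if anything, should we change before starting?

The measurement is α-synuclein intensity inside terminals, under a treatment intended to remove that very protein. Because the terminals are defined on vGluT1 alone, those that lose their α-synuclein will still be counted. My first reading is that the design can go ahead as written.

If it nevertheless gave the wrong degree of knockdown, I would look first for a signal floor unrelated to α-synuclein. Syn1 is a mouse antibody on mouse tissue, and an intraventricular injection could let in some endogenous IgG. However, perfusion, the isotype-specific secondary and four weeks of recovery should keep that small, and both groups are injected. Knockout sections account for ordinary off-target binding. I do not think this is a likely source of serious error.

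Could the epitope be hidden? Residues 91–99 can become less accessible in aggregates, but young wild-type mice should have essentially none. The antibody recognises the mouse protein, and this region distinguishes it from β-synuclein, so a related protein should not conceal the reduction.

Loss of terminals, or dimmer vGluT1, could change which objects get measured, but reporting density should expose a substantial shift. Four weeks may leave some long-lived protein in place, and delivery to cortical cell bodies may be uneven, yet both are part of the effect of this regimen. Some vGluT1 terminals will belong to local or hippocampal neurons, which limits how strictly they can be called cortical without undermining the comparison between groups.

Joint staining, fixed linear acquisition and blinding deal with the usual imaging biases. Ten animals per group should resolve a substantial reduction, and using the animal as the unit keeps thousands of puncta from inflating the certainty.

I would start without changing the experiment, and describe the result as the reduction in α-synuclein immunoreactivity in vGluT1-positive terminals at four weeks. I am confident that the design can support that conclusion, while the size of the reduction remains for the experiment to establish.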